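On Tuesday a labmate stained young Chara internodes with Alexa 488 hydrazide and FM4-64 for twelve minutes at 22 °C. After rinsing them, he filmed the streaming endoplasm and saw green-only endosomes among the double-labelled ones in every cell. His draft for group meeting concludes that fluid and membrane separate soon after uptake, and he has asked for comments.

The conclusion is premature. The wall may deliver these dyes at different rates, producing green-only vesicles in every cell without any sorting. He should hold prechilled internodes in 2 mM Alexa plus 10 µM FM4-64 for 45 minutes on ice, letting both penetrate while endocytosis is stopped. After a cold wash, he should chase these and warm-pulsed controls for 40 minutes at room temperature. If nearly all green endosomes now carry FM4-64, the separation probably reflected staining or detection. The wall explanation rests on little evidence, so some sorting remains possible.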